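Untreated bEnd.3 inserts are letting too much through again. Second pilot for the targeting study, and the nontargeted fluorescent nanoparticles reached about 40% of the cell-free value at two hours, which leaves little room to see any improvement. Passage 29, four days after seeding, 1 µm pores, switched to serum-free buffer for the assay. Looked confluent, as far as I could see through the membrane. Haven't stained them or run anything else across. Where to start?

Start by checking the monolayer, because my best bet is incomplete coverage or immature junctions. Four days is early for bEnd.3, and although they never get very tight, 40% of the cell-free value for nanoparticles suggests holes or free dye.

On spare inserts, run 70 kDa fluorescent dextran at about 0.5 mg/mL alongside the particles, in a different colour. Compare your buffer with complete medium, include cell-free inserts, and sample at 30, 60 and 120 minutes. Then fix, stain nuclei and ZO-1 or claudin-5, cut out the membranes, and inspect right to the edges.

If dextran crosses freely in both media and you see gaps, fix the culture. Coat with collagen IV or fibronectin, seed around 60,000 to 80,000 cells/cm², and allow seven days, feeding every other day. Passage 29 isn't alarming for this line, so I'd only thaw a fresh vial if junctions stay poor. TEER is typically just a few tens of Ω·cm², making tracer the more useful check.

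If leakage is high only in buffer, the switch is the problem. Make sure it contains calcium and magnesium, add HEPES and 0.5% BSA, and keep it warm, or simply assay in phenol red-free medium with 1% serum. Exchange gently, never aspirate dry, and match liquid levels inside and outside so pressure doesn't drive particles through.

If dextran is held back but the particle signal still crosses, suspect released dye. Spin the receiver fluid through a centrifugal filter that retains the particles, with a free dye control to check recovery. Fluorescent filtrate means you need to repurify or use a covalent label. You can do this today if you kept the samples.

For the next pilot, seed enough to compare days four, seven and ten, and take the earliest with low, stable leakage. If continuous monolayers still leave too little room, measure targeting by uptake in bEnd.3 and move transport work to a tighter primary or iPSC-derived model.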